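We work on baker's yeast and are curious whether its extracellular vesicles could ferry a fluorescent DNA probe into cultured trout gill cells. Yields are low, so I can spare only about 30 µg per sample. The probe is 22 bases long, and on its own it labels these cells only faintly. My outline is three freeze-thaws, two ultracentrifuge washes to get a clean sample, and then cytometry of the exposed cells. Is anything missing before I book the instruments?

Cancel both washes. Even the first could strip a 30 µg sample of almost all its vesicle-borne probe signal, and you would wrongly blame the yeast. Since your probe enters poorly by itself, you can leave it in and subtract its effect.

Freeze-thaw the vesicles with 1 nmol of probe in 20 µL of cell-compatible buffer. Then give that full volume to around 100,000 gill cells, topping up to 250 µL with medium made with vesicle-depleted serum. What your outline lacks is a probe-only well at the identical final concentration of 4 µM, in the same buffer. Run untreated and lipofected wells beside it.

Start with a four-hour exposure, wash the cells, and take vesicle-plus-probe fluorescence minus probe-only fluorescence as your result, noting the percentage positive too. Extra brightness does not establish that the probe was enclosed.

The evidence for this loss is sparse, and yeast vesicles could behave differently. Restore a wash only if fluorescence captured on aldehyde/sulfate latex beads holds up from before the spin to after it.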